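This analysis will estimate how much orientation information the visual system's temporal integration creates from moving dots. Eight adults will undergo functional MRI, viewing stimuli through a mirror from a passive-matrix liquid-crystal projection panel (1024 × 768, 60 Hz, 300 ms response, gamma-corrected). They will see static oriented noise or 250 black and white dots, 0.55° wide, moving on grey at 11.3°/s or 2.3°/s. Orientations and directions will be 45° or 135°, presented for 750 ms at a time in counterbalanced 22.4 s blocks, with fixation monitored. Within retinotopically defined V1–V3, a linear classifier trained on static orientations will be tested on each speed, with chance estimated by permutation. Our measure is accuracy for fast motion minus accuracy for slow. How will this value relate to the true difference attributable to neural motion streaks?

The panel's 300 ms response spans about 18 frames, so pixels will still be recovering long after a dot has moved on. Multiplying speed by response time gives a rough trail length of 3.4° for fast dots, about six dot widths, and 0.7° for slow dots, little more than one. The visible trails will depend on the decay curve, but the fast stimulus will contain real oriented lines along its axis of motion.

Could that be minor beside the neural effect? With visual integration of roughly 100 ms, a fast dot would leave a neural streak of about 1.1°. The display smear is therefore around three times as long as the streak we want to study. It also has the same orientation and grows with speed, so subtracting slow from fast will not cancel it. A classifier trained on static orientations could decode these trails without any neural integration. Gamma correction addresses steady luminance, while counterbalancing, fixation monitoring and permutation testing all leave the trails in place.

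Our value will most likely overestimate the difference attributable to neural streaks, and could be positive even if that difference were zero. We cannot treat it as a strict upper bound, because a fast dot covers each pixel for only about 50 ms and will lose considerable contrast on this panel. Nor can we subtract a simple correction, since accuracy does not add linearly across sources of signal.

Before scanning, we will replace the panel with a display that settles within a few milliseconds, such as a suitable DLP projector. We will check transitions from grey to black and white and back with a photodiode, and confirm with a high-speed camera that neither speed leaves trails. Any data from the present panel would reflect combined display and neural smearing and could not establish that the visual system created the orientation signal.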